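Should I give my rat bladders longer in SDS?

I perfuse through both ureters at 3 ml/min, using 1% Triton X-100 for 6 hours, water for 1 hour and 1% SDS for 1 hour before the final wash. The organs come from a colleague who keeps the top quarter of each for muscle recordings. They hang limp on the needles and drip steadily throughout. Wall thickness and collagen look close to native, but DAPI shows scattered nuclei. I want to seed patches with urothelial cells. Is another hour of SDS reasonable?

The usual remedy is more time in SDS, and its flaw is that it can strip matrix while barely lowering DNA if the bladder is filling with fluid. That happens when an intact organ has to empty through the urethra, and the warning sign is a thinned wall that still holds nuclear material.

Your colleague has already removed the apex, however. Your bladders stay limp, drain steadily and keep their thickness, so too little detergent exposure is the sensible reading. Go ahead with the extra hour.

1. Use a bladder that has spent at least 24 hours at −80°C, and let it thaw at room temperature.
2. Mount both ureters on 26-gauge needles and keep your flow at 3 ml/min.
3. Give the same 6 hours of 1% Triton X-100 and 1 hour of deionized water.
4. Increase the 1% SDS step to 2 hours.
5. Wash for 24 hours with deionized water.
6. Repeat your DAPI, thickness and collagen measurements, and add DNA and glycosaminoglycan assays. Include native tissue and a scaffold from your current schedule, so that you can see what the change gains and costs.
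7. Dry a weighed piece to find its water fraction. Divide DNA per wet weight by (1 − water fraction) before comparing it with the customary limit of 50 ng/mg dry tissue.
8. Confirm that a scaffold extract is not cytotoxic before you add the urothelial cells.

In a bladder that drains like yours, the second hour should roughly halve residual DNA at little cost to the matrix. That estimate rests on limited evidence, so let your own measurements decide. Settle on the shortest SDS time that leaves no visible nuclei. If the nuclei disappear but DNA remains above the limit, add a nuclease treatment and wash again.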